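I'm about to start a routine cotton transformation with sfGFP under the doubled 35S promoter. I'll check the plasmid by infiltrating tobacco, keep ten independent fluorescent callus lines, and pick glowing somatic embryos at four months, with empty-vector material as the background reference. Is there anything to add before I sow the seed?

Your checks come in leaf and callus, while the picking comes after differentiation, so I asked myself whether the signal would last. Early brightness can mislead when a reporter fades as cells take on a new identity. That happens with G3GFP in cotton, for reasons still unknown: strong callus gives pale embryos, and good transformants could be passed over.

For that to threaten your plan, though, you would need a variant that fades, or one whose behaviour in cotton embryos is unknown. Yours is sfGFP, which is already known to stay strong in four-month cotton somatic embryos under this very promoter. The tobacco step has only to show that your plasmid works, which it can do perfectly well.

Go ahead as written. Confirm the construct, keep your ten lines, and pick the embryos that glow above background.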